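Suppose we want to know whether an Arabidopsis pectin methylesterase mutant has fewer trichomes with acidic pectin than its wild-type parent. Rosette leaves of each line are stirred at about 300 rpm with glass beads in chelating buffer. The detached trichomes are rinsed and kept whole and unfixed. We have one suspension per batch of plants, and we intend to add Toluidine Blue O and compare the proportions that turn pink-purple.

Start with what produces a coloured cell. It must contain acidic pectin, and enough dye must have reached that pectin. Let p be the fraction of trichomes with stainable pectin, and let A(t) be the share of these that have taken up visible dye by time t. The observed fraction is then

f(t) = p × A(t).

We want p, so f is useful only when A is close to 1.

A depends on handling. Vortexed trichomes mostly colour within five minutes, probably because injury lets dye in, although that mechanism is unproven. Gently stirred trichomes are mostly faint at five minutes but stained after an hour. For our material, the customary short stain therefore misses most positives.

Comparing lines does not cancel the error, because

f(mutant) / f(wild type) = [p(mutant) / p(wild type)] × [A(mutant) / A(wild type)].

A line that merely breaks more easily could appear richer in pectin. Scoring only broken ends or discarding clear cells also ties the answer to damage. The remedy is to let A rise in both lines, which gives this procedure.

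1. Keep the release method, speed and duration identical.
2. Combine 20 µL of rinsed suspension with 20 µL of aqueous 0.02% (w/v) dye in a closed tube, giving 0.01%.
3. **Incubate for 60 minutes** at room temperature in darkness.
4. Since p is constant, a plateau in f suggests that uptake is complete. Before the main comparison, examine both lines at 5, 30, 60 and 120 minutes and choose a shared time on the plateau. This matters because the hour has only qualitative support.
5. Run vortexed trichomes as a dye control.
6. Score aqueous mounts by brightfield as pink-purple, blue-green, mixed or faint/unstained, dividing each count by all trichomes examined.

If many remain pale, extend the incubation before concluding that p is low. Ruthenium Red, which is not visibly affected by the release method, provides an independent check.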